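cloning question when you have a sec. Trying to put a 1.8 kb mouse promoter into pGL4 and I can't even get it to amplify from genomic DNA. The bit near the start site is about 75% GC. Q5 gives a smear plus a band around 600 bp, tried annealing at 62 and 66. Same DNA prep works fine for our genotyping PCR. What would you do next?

I'd rerun it with the Q5 High GC Enhancer at 1x, since that 75% GC stretch is the likeliest problem. If you don't have any, try 1 M betaine or 3 to 5% DMSO. Use 50 to 100 ng of DNA per 50 µL, denature at 98 °C for 3 minutes, then run 35 cycles with 15 seconds at 98 °C and 90 seconds of extension. Try an annealing gradient from 64 to 72 °C, as Q5 often needs it hotter than you'd expect.

Meanwhile, put the primers through Primer-BLAST, because the 600 bp band may be mispriming in a repeat. If so, or if the band persists, redesign them as 25 to 30-mers in unique sequence outside the GC-rich patch, then add cloning tails in a nested second round.

If your DNA is a crude genotyping lysate, switch to a column-purified prep. Short amplicons tolerate dirty, fragmented template much better than 1.8 kb does.

Still nothing? Amplify it as two overlapping pieces, which shows you which part is failing, and join them into pGL4 by Gibson assembly. A stubborn piece may come up with KOD Xtreme or PrimeSTAR GXL, or from a BAC template. After that I'd order it synthesized. Sequence the whole final insert, as GC-rich stretches can pick up deletions.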